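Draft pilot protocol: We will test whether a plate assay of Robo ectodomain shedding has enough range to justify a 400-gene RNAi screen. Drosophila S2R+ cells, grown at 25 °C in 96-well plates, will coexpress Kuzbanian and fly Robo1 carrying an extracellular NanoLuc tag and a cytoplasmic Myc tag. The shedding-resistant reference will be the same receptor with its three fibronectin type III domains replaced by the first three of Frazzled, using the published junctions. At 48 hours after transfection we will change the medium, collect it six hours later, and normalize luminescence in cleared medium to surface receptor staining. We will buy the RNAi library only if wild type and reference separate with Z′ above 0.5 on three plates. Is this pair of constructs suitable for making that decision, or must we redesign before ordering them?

We need the reference to reach the surface and release much less luciferase than wild type, so let's ask what else the swap might bring with it. Frazzled can itself be shed by metalloproteases, which sounds worrying. But these enzymes generally cut close to the membrane, and we are borrowing the first three of its six fibronectin domains, leaving its stalk behind. With the published junctions, we have no particular reason to think we are creating a new cleavage site either.

Could the chimera look resistant simply because it traffics poorly? Normalizing to surface receptor addresses that, provided the stain sees both proteins equally. Myc is inside the cell and the fibronectin domains differ, so we need a shared extracellular epitope.

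Next we have the cells and medium. Endogenous proteases or Slit could contribute to release, but both constructs meet the same conditions, and any background shedding will show up in the measured window. NanoLuc also glows on dead cells and vesicles. Changing the medium removes what accumulated after transfection, and clearing removes cells and debris. Small vesicles may remain and raise the floor, but that would tend to lower Z′, which is exactly the limitation our pilot should detect.

Finally, extra Kuzbanian might make some knockdowns harder to see. That bears on which hits we eventually recover, but it doesn't undermine this pair as a test of range. Nor must the reference be completely uncleavable, since three plates with Z′ above 0.5 would show that it is resistant enough.

We can be fairly confident that the pair is suitable, although only the pilot will tell us whether it clears the threshold. Let's order both as designed, and stain unpermeabilized cells with an antibody against the shared NanoLuc tag.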